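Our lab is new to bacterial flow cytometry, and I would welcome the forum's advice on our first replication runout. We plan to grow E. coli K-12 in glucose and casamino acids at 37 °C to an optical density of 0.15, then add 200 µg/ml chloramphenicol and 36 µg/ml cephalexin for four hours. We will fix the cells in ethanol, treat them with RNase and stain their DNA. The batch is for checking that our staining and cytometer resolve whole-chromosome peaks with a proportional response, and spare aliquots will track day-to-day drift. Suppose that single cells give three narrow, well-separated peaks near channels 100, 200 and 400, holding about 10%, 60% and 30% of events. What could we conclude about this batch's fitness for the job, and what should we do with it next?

Peaks at 100, 200 and 400 look like what we want, so let's see whether anything else could plausibly produce them.

Chloramphenicol blocks the protein synthesis needed for new initiations while existing forks finish, and cephalexin stops division. Each cell should end with as many chromosomes as it had origins. Stalled forks would leave smears or shoulders, and substantial leftover RNA or uneven dye entry would broaden the peaks. Narrow, well-separated peaks argue against all of these.

Could the top peak be clumps? We are told these are single cells, so it isn't. Could some division or initiation have slipped past the drugs? That would shift cells between classes, which matters for a cell-cycle study, but completed chromosomes serve our purpose either way. We likewise needn't explain the 10%, 60% and 30% split.

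Could the response be distorted? Synchronous initiation gives classes that double, and we see 200/100 = 2 and 400/200 = 2. A constant background would make those ratios unequal, saturation would shrink the upper one, and a logarithmic axis would space doublings evenly. None of these fits.

What the ratios cannot give us is absolute copy number. Two, four and eight chromosomes is the likely reading in this medium, although another doubling series would look the same. Neither the proportionality check nor drift tracking depends on that assignment.

We can conclude with good confidence that the batch is fit for the job, showing whole-chromosome resolution and a proportional response from channel 100 to 400. We should go ahead and store the spare aliquots cold in ethanol, stain one the same way for each session, and log peak positions, ratios and widths at fixed settings. We expect the same three peaks each time, with today's run as our baseline.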